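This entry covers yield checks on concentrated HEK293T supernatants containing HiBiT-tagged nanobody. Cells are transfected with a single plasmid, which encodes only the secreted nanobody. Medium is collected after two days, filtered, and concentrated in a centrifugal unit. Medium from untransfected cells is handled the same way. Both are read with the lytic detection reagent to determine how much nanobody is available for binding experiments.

1. Use the untransfected medium as the blank. Matched untagged particles are needed for samples containing MMLV/VSV-G particles, which can give signal without a tag. These cells receive no Gag-Pol or envelope plasmid, so that source is absent.
2. Read sample dilutions, equally diluted blanks and standards in matching medium on one plate, so that conditions are comparable.
3. Subtract the blank, because it represents the background in these samples.
4. Convert a reading in the linear range with the standard curve and correct for dilution. No particle correction is needed.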